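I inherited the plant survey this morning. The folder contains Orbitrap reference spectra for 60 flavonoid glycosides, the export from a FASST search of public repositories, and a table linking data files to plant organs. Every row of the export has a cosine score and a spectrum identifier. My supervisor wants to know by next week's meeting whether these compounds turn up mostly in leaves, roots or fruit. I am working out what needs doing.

A fast indexed search scores simplified spectra, so a high cosine may leave out the very peaks that disagree with my reference. My glycosides often share a dominant fragment, which makes that worrying. If I just tally the export, most of what I count could fail the same cutoff on the original data.

So the week goes first to downloading the raw spectrum behind every row. Anything unavailable stays out. I will scale intensities consistently, pair peaks one-to-one within 0.02 Da, and calculate Σ(aᵢbᵢ)/√(Σa² × Σb²). I must keep all unpaired peaks in the denominator, since that is how disagreement lowers the score.

My starting rule is a raw cosine above 0.7 with three or more matched ions. I will use mirror plots for borderline cases and sparse sodium adducts. I cannot predict the losses, so I will log them per query.

After that I can count samples by organ, compare the picture before and after rescoring, and see whether it follows instrument type. At the meeting I will call the matches putative, especially as glycoside isomers can fragment alike.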